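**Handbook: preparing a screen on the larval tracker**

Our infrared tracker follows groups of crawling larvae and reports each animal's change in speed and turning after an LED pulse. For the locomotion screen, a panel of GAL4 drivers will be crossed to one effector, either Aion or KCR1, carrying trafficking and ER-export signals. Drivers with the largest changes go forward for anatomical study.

1. Start Aion at 5xUAS, or KCR1 with its validated 20xUAS lines. With these signals, 20xUAS Aion can disturb behavior before activation, whereas KCR1 can be tolerated at that level and is untested at 5xUAS.

2. Track each retinal-fed cross without activating light, alongside driver-only and effector-only larvae. Using each animal as its own control conceals existing defects, so an important driver could rank low. The Aion recommendation comes from a single neuron type, so check every driver.

3. If baselines differ, block light from monitors and enclosure gaps, because slow channels accumulate its effects over minutes. Give Aion 595 nm light to close any open channels, then retrack.

4. Reduce expression for crosses that remain abnormal. Their change scores may understate the neurons' role.

5. Record before opening, after opening, and after closing, to confirm both inhibition and recovery. For Aion, initially use about 5 seconds of 460 nm light at 8 mW/cm².

6. Raise UAS copy number only when inhibition is weak despite ample retinal and light. Weak drivers may need it, but keep the landing site and repeat step 2.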